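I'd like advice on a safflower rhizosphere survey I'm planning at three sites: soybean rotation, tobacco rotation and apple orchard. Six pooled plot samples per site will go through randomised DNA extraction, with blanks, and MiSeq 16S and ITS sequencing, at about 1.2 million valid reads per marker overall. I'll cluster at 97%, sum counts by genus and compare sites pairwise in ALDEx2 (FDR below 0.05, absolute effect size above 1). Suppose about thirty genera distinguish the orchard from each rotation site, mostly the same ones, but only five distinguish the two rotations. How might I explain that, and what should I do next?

My first thought is whether rare genera could produce this pattern by chance. You have roughly 67,000 reads per sample per marker, and ALDEx2 models counting uncertainty, so genera with a handful of reads get broad distributions and small effect sizes. Noise would have to separate the orchard consistently across six plots, for about thirty genera, despite randomised extraction. That is very unlikely.

I also wonder how far I can attribute the pattern to land use. Each history has only one site, so its soil and location come with it. This could matter considerably, because a pH difference of a unit can reshape bacterial communities. It limits the explanation while leaving the site differences real.

I would read the result as a distinct orchard community and two comparatively similar rotation communities. Perennial roots, woody litter, less tillage and different fertiliser or fungicide use plausibly distinguish the orchard, while annual cultivation makes the rotations alike. The overlapping lists fit that reading, although both comparisons share the same orchard samples, and five hits may omit subtler differences between the rotations.

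Next, I'd check that the shared genera shift in the same direction and that ordination also sets the orchard apart. I'd measure pH, organic carbon, nitrogen, phosphorus, moisture and copper per plot, collect management records, and use qPCR on leading genera to see whether their relative shifts are also absolute. Bulk soil would show whether safflower simply inherits these differences, and additional independent orchards and rotation fields would test the land-use explanation.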